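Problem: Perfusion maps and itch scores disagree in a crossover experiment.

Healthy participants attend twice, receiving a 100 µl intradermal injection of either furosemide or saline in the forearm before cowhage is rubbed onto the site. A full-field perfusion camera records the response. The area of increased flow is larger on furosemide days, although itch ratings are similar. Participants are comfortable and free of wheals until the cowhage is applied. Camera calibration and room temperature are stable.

Likely cause: The pretreatment may be producing a flare that nobody feels. Comparing visits then mixes this with the cowhage response. As a laser Doppler guide, allow some 3 cm² for saline and a further 3–4 cm² for 1 mg furosemide. Not every laboratory finds the same, so verify it on your equipment.

Check: Run each injection without cowhage in the same participants. Record about 25 cm² before injecting, then every minute for ten minutes, extending to your normal readout time if necessary. Count connected pixels around the injection that exceed the pre-injection pixel mean plus two standard deviations, and multiply by pixel area. An excess over saline that grows at a higher dose supports an effect of the preparation.

Remedy: Work out furosemide minus saline with cowhage, then take away furosemide minus saline without it. A result near zero gives no evidence of sensitisation. The correction is approximate because the flares overlap.

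Limit: Extra flare does not establish NKCC1 blockade as its cause. Injectable furosemide is alkaline, so add a pH-matched vehicle to investigate the formulation.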